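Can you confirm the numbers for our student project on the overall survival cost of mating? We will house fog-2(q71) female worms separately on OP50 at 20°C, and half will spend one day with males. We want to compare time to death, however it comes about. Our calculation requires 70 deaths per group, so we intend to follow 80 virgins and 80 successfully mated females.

A hasty analysis that excluded vulval ruptures and internal hatching would discard much of the mortality you want to measure. The first kills over half of virgins, and the second about half of briefly mated females. That is why studies of old-age deaths should assume 40–45% retention and, since labs disagree on the rates, verify it in a small pilot followed to death. Your question covers every cause, so these animals all contribute data and need no substitutes. Score both events as deaths and proceed with 80 per group.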